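Peptide arrays are meant to identify a phosphatase's substrates by showing where antibody staining for phosphate disappears. Against a buffer control, however, even catalytically dead enzyme can produce many hits. The cause is unresolved.

Overexpression in fly clock cells is meant to reveal a protein's role in daily activity. Yet unrelated proteins can shift that activity too, possibly through the strain of making them, which the parental control flies escape. Both designs remove the whole agent when the claim concerns just one of its properties.

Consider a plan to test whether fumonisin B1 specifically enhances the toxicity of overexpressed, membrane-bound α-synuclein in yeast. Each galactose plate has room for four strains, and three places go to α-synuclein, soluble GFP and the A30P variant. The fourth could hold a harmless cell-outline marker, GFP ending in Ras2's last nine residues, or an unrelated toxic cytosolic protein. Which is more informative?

So far only the test protein heavily occupies its destination, so any penalty for occupancy will appear to be uniquely its own. Soluble GFP and weakly binding A30P, like buffer and parental flies, escape the relevant burden. The toxic cytosolic protein escapes it as well, and would lend false reassurance.

Choose the marker, whose lipidated tail sends it to the plasma membrane. When sphingolipid synthesis is inhibited, it enters puncta and can severely restrict growth, although soluble GFP does neither. Express it from the same vector and promoter, confirming its location, comparable abundance and harmlessness without drug. Start low, since 5 µM fumonisin can suffice. After three days, compare treated-to-untreated growth ratios, and consider specificity only if α-synuclein's falls below the marker's.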